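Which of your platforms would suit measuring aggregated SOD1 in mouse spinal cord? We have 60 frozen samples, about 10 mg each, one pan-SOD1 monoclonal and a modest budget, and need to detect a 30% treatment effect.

I don't supply platforms myself, but I'd use a filter retardation assay, which is cheap and needs only one antibody. Avoid using your monoclonal on both sides of a sandwich ELISA, because native SOD1 is a dimer and can give signal.

Homogenise each sample in 250 µL of PBS with 1% NP-40 and protease inhibitors, sonicate, and clear at only 1,000 g to keep aggregates suspended. Dilute into 1% SDS and filter through 0.2 µm cellulose acetate, starting with 5, 10 and 20 µg of protein. Wash and immunostain. Run blinded triplicates within the linear range, with balanced groups, a non-transgenic control and a pooled reference dilution series on every membrane.

Assuming two groups of 30, you have about 80% power to detect a 30% change if the overall standard deviation is 40% of the control mean. Pilot six samples to check signal and scatter, matching age and cord level, since both affect aggregate load. Aliquot the homogenates so that you can reuse those samples.

If you lack a vacuum manifold or the antibody binds trapped aggregates poorly, pellet the detergent-insoluble fraction at 100,000 g, wash it and quantify SOD1 by western blot. That is slower, but exposes buried epitopes. I'd pay for MSD or Simoa on solubilised pellets only if levels prove too low, as they may in presymptomatic mice.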